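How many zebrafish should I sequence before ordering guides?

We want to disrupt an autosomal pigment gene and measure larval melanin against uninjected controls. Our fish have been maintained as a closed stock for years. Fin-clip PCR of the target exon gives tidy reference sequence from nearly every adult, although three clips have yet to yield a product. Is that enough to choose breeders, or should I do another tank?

Best answer: Most people would replace the three awkward fish and sequence a few more. That cannot expose a deletion covering a primer site. Fish with two deleted copies give no product, while fish with one give exactly the tidy sequence you are selecting for.

A white-eyed cricket stock can carry this kind of hidden allele in period, mimicking a knockout before any editing. That says nothing about its likelihood in your fish, but PCR has the same blind spot.

Retest those clips for the target, a neighboring exon and an unlinked locus. If the target keeps failing while the unlinked locus works, map outward with new primers and confirm any missing exons in cDNA.

Most importantly, test every intended breeder by validated quantitative PCR, normalizing the target to a single-copy autosomal gene. Two copies give about 1, and one copy gives about 0.5. Pair only two-copy fish, and check their young before mixing clutches. Otherwise your controls could include natural mutants, and an edit opposite the deletion would read as homozygous. Later, accept a homozygous call only with two copies and the edit present in both parents.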